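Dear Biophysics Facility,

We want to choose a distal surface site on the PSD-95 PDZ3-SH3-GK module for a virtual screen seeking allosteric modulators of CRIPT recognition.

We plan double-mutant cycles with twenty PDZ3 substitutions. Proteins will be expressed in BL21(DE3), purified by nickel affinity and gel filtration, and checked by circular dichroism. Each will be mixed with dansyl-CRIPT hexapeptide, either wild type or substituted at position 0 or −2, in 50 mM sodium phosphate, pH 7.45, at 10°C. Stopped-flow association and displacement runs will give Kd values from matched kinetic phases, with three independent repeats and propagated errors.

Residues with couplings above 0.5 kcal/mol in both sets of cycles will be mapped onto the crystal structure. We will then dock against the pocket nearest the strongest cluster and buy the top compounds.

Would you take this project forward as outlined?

Each coupling energy combines four affinities and describes the particular protein and peptide used to measure them. The question is whether that information remains meaningful when carried over to a pocket on the whole module.

The measurements themselves look reasonable. Gel filtration and circular dichroism guard against aggregation and gross unfolding, a constant dansyl contribution cancels within each cycle, and matching kinetic phases avoids combining rates from different binding events. At 10°C, 0.5 kcal/mol corresponds to roughly a 2.4-fold change in an affinity ratio, which careful stopped-flow work should resolve.

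The construct matters more. The target is PDZ3-SH3-GK, but the plan specifies only PDZ3 substitutions. If these are made in isolated PDZ3, the neighbouring domains cannot restrain its helices and loops or shift its conformational balance. Couplings could then differ in size, sign and location, and an apparently exposed cluster could be covered in the module. The hexapeptide creates a related omission. It contains the main recognition motif but lacks upstream CRIPT residues that may contact regions beyond the groove and influence domain packing. Precise measurements would reveal neither omission.

Information is also lost when couplings become a docking site. A cycle reports how a substitution changes discrimination between peptide side chains. A residue that weakens binding to all three peptides equally cancels out, although it might mark an excellent inhibitory site. Conversely, strong couplings at both positions may reflect local packing around the groove. The nearest pocket need not share those couplings, and its lining may never have been among the twenty residues tested.

The project should go forward with two changes. First, run the cycles explicitly in intact PDZ3-SH3-GK with a longer native CRIPT tail. Second, before docking or buying, alter residues lining the candidate pocket and confirm that wild-type CRIPT affinity changes while folding is preserved. Without these steps, there is a substantial risk of screening an irrelevant pocket. That judgement is fairly secure, though the effect of peptide length is less certain.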